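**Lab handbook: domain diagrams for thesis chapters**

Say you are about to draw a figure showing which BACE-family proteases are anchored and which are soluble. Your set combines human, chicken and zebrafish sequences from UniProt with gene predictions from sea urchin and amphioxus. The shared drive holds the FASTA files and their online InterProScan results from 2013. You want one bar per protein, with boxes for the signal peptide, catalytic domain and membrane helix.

A figure traced from those files could show anchored proteases without their anchors. For this family, expect the web service of that era to have left off terminal transmembrane helices whenever the sequence was identical to one in UniProt. Novel sequences kept theirs, so neighbouring bars can suggest a biological difference that does not exist.

1. **Leave the anchor undecided wherever a possible UniProt match lacks a helix.** Include gene predictions, because identity depends on the residues and can occur whatever the file's source. Good behaviour from today's service does not validate an old negative.

2. **Put those original sequences through TMHMM and SignalP directly.** This matters most, as it recovers the segments missing from the saved results.

3. **As an alternative, resubmit a copy with one residue changed.** Breaking the exact match restores the predictions. Make a conservative swap outside the terminal regions and hydrophobic stretches, so that you do not disturb what you are trying to detect. Write down the swap, and keep the copy out of alignments and trees.

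4. **Use ordinary InterProScan results for sequences with no identical UniProt entry.** They do not meet the condition that triggers the omission.

5. **Inspect the ends of the gene predictions.** Compare them with homologs by BLASTP and with available transcripts. A model that stops early may lack the region encoding the anchor, so draw an incomplete end with a dashed line.

6. **Assign boxes by position.** An N-terminal helix may be a signal peptide, so compare it with the SignalP call. A C-terminal helix past the catalytic domain supports anchoring and gets the membrane box.

Name the source of each prediction in the caption, and label a bar "predicted soluble" only when a transmembrane predictor has examined the complete protein and found no anchor.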